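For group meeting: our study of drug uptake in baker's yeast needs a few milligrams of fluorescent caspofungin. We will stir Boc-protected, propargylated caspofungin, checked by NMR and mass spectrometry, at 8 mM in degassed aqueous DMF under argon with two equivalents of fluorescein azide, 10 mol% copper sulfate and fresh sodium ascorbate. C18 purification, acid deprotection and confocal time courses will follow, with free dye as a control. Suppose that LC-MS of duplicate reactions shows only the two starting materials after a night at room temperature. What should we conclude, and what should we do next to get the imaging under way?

Two intact starting materials would point to a catalyst that never turned over. NMR and mass spectrometry make a missing alkyne unlikely, and an unchanged azide mass argues against reduction or decomposition. Oxygen is a poor explanation with degassing, argon and fresh ascorbate. At 8 mM, an ordinary click reaction should show some product overnight, and a conjugate of two detectable partners is unlikely to be invisible. The duplicates suggest something systematic.

What stands out is that our substrate is also a potential ligand. Boc groups should suppress binding by the amines, including the ethylenediamine arm, but the macrocycle still presents many amides and hydroxyls. We have ten peptide molecules and twenty fluoresceins, with their own oxygen donors, for every copper ion. With only 0.8 mM copper and no supporting ligand, even moderate binding could keep the metal inactive, and acidic LC-MS conditions could release it and show us apparently untouched material. This is our best guess rather than a diagnosis, and results differ between labs on whether such protected peptides stall ligand-free click reactions. Aggregation of the lipid tail could also bury the alkyne, although DMF should reduce that. Neither explanation means that we need a new linker, and simply waiting longer is unlikely to help.

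More copper has its own cost, since with ascorbate and stray oxygen it can oxidise the peptide, and carryover could stress the yeast. Argon and a protective ligand should limit the former, while C18 purification before the amines are unmasked should remove most of the metal. Fluorescein will also dim in acidic compartments, so a weak vacuolar signal will not establish poor uptake.

We will rerun a small portion with 1.5 equivalents of copper sulfate premixed with three equivalents of THPTA, adding five equivalents of ascorbate last, and check LC-MS after an hour or two. If the triazole appears, we will convert the rest, purify, deprotect and begin imaging.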